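# Use an ATF4 reporter to look for mild, chronic stress signaling

In K562 cells lacking the helicase IGHMBP2, reporter and ribosome profiling readouts of ATF4 translation rise modestly, while phospho-eIF2α, CHOP and ATF4 target transcripts show no detectable increase. Relying on those standard markers of the integrated stress response (ISR) would miss the change. A flow cytometry reporter detects it, so use one before ruling out a mild ISR.

1. Transduce parental cells and independent mutant clones with a lentiviral reporter carrying CMV-driven mApple behind ATF4's two upstream open reading frames (uORFs), plus EGFP under a separate CMV promoter. Keep transduction below 50% and sort all lines identically.
2. Confirm inducibility with 250 nM thapsigargin overnight. This shows only that large responses are detectable.
3. Treat every line with DMSO or 500 nM ISRIB, an ISR inhibitor, for 24 hours. This is a workable test of reversibility.
4. Measure at least 4,500 cells per sample on each of four days. Divide each sample's median mApple/EGFP ratio by that of same-day, DMSO-treated parental cells. Inspect each color too, because constitutive GFP falls in these knockouts, which could inflate the ratio.
5. Compare the gap between mutant and parental cells in DMSO with the gap when both receive ISRIB, testing the genotype-by-treatment interaction on log ratios. ISRIB moves the knockout signal toward parental levels, but parental cells also respond mildly, and a larger effect in knockouts is not established.
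6. Re-express the missing protein fused to TagBFP, with TagBFP alone as the control. Reversal ties the signal to gene loss without identifying the pathway.

The likely explanation is chronic eIF2α phosphorylation too weak for standard markers to detect, which ISRIB reversal partly supports. Alternatively, helicase loss may alter reinitiation after the uORFs without extra phosphorylation, while ISRIB suppresses basal signaling present in every line. These steps cannot separate the two.

The translation-only ATF4 change is detected in full knockouts but not in heterozygotes. It is not established for neurons, animals, patient mutations or other chronic stresses. Phospho-eIF2α blots and target transcripts remain suitable for strong, acute stress. If your question is whether ATF4 targets are induced, measure them directly.

If the reporter is inducible and mutant and parental ratios match within day-to-day scatter, report no detectable activation. If only EGFP changes, confirm that the gap disappears with a uORF-mutant reporter before claiming an ATF4 effect. If the mutant ratio is higher and both ISRIB and re-expression significantly narrow the gap, report the result as consistent with a mild ISR. Otherwise, report the ratio without naming a pathway.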